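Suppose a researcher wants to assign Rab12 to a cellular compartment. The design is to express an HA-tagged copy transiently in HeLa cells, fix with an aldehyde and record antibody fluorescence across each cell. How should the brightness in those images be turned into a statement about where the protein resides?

Each pixel sums bound Rab12, soluble Rab12 trapped by fixative, and background. Seeing the bound term therefore calls for lowering the soluble one before fixation: permeabilize briefly with cold digitonin, wash, then fix. Treated this way, HA-Rab12 gives a Golgi pattern where direct fixation gives haze. Laboratories do not all agree, so include a Golgi marker and directly fixed cells. If dim, directly fixed cells also show Golgi overlap, favour a pool that preceded extraction. If only extracted cells do, withhold the assignment until you have live imaging or endogenous staining.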